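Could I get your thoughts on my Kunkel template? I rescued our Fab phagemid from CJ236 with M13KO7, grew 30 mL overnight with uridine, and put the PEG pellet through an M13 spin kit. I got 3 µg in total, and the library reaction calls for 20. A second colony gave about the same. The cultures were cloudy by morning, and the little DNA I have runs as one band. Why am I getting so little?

My best bet is poor helper infection, since CJ236 readily loses its F′ and cloudiness doesn't prove phage production. Restreak on chloramphenicol plus carbenicillin, grow at 37 °C to OD600 0.4, and add M13KO7 at MOI 10. After an hour, dilute into well-aerated 2xYT with carbenicillin, 25 µg/mL kanamycin and 0.25 µg/mL uridine.

The other suspect is the column, which is rated for only about 10 µg. To tell, resuspend the PEG pellet in 1 mL, clarify it and read A268. A reading of 1 means roughly 20 to 30 µg of DNA. If the phage are there, use several columns with warm elution buffer, or phenol-chloroform.

CJ236 often yields modestly anyway, so grow 200 to 300 mL next time. Even your present yield would then cover the library.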